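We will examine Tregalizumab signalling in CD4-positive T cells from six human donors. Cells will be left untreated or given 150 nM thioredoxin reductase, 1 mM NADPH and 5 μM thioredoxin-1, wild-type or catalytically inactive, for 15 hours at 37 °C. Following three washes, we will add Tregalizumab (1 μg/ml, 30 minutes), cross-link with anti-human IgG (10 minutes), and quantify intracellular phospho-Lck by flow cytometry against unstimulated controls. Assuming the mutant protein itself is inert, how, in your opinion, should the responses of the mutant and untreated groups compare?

Active thioredoxin can reduce the disulfide in CD4 domain 2, where Tregalizumab binds, weakening binding and hence Lck phosphorylation. The mutant cannot, but its group also receives reductase and NADPH, which untreated cells lack.

These additions might impair signalling overnight, and normalising to unstimulated cells would not cancel a loss of responsiveness. However, neither readily enters cells, NADPH does not itself reduce disulfides, and three washes precede stimulation. Both groups also spend the same 15 hours in culture, so appreciable extra impairment is unlikely.

The reductase might also recycle thioredoxin released by the cells. That pool is likely to be roughly nanomolar or less, at least a thousandfold below the wild-type dose, and the mutant supplies no working active site to relay electrons to CD4. Enough CD4 would have to be reduced to limit antibody cross-linking, so any effect should be small.

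The mutant and untreated groups should therefore show approximately the same rise in phospho-Lck over their unstimulated controls within each donor. A weaker response confined to the wild-type group would indicate dependence on thioredoxin's catalytic activity.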